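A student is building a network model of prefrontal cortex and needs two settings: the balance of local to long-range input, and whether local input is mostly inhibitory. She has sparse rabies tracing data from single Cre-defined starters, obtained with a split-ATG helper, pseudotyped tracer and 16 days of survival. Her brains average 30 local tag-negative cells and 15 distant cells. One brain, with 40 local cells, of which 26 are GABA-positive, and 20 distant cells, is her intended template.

**Question 1. What must she measure before setting the local weight to twice the long-range weight?**

She must measure how many local cells appear without Cre. Her helper can still leak enough TVA to admit tracer without producing visible tag. The resulting false inputs cluster near the injection and can rival one starter's real ones, so the model would inherit too much recurrence. She needs several no-Cre animals matched for batches, doses, coordinates, sampling and, because labelling accumulates, the 16-day survival. She should count their local cells (B), confirm that distant regions are clean, and compare spatial spread with her experimental brains.

**Question 2. Suppose the controls averaged 12 cells, with a maximum of 18. What balance should she use?**

With L for local non-starters and D for distant cells, (mean L − mean B)/mean D gives (30 − 12)/15 = 1.2 instead of 2. Nothing comes off D. She should bootstrap animals in both groups and run the model across that interval, avoiding log ratios because corrected counts can reach zero or below.

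She then tests every brain with (L − Bmax)/D. The template gives (40 − 18)/20 = 1.1, so little local excess remains. Brains with 18 or fewer local cells remain in the analysis, described as locally indistinguishable from background. Without controls, 2 would only be an upper estimate of the labelling ratio.

**Question 3. Under the same supposition, may the model assume mostly inhibitory local input?**

The template does not establish that. Assigning all background to the GABA-positive count C gives (C − Bmax)/(L − Bmax) = 8/22, or 36%, against a raw 65%. She should model both possibilities and report raw, control and corrected values. A few controls give no strict ceiling, subtraction cannot identify true partners, and tracing samples a small, possibly biased fraction of inputs, so even corrected ratios are only rough guides to model weights.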